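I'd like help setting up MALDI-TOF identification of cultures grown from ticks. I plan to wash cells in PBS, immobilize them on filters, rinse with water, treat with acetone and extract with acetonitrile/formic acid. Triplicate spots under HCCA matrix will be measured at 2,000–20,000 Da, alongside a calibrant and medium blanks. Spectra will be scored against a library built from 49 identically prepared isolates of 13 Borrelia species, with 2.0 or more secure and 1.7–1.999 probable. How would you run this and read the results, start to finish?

Let's put an unknown beside a library entry and ask what differs besides species. Medium is the first candidate, because Borrelia medium is protein-rich and its contribution would not cancel between a sparse culture and a dense one. Here, though, we wash in PBS and rinse on the filter, prepare the references identically, and run blanks. Carryover large enough to drive a match should be both unlikely and visible.

Next, a tick culture might contain an unrelated bacterium. Could it pass against a library containing only Borrelia? The score measures agreement across many peaks, and being the best available match does not raise it. A few chance overlaps should leave us well below 1.7. An unrepresented Borrelia species is more plausible as a near match, so we should check the runner-up species too.

We can therefore run this as planned. We grow unknowns in the library's medium, at the same temperature and to a similar growth phase, checking spirochaetes and density by dark-field microscopy. We wash, filter, rinse, treat with acetone and extract, taking uninoculated medium through every step. We spot in triplicate, dry, overlay with HCCA, calibrate and acquire over 2,000–20,000 Da, including a known isolate. Beforehand, we score each library isolate with its own entry removed to learn which species separate cleanly, wherever we have more than one isolate. After rejecting weak or blank-like spectra, we report the species when replicates agree at 2.0 or more with a clear lead over the next species. At 1.7–1.999, we report probable Borrelia with a provisional species and re-extract from more cells. Below 1.7, we report no identification, which does not exclude Borrelia. Persistent low scores, near ties or suspected mixtures go to PCR and sequencing. Well-grown, pure cultures of represented species should mostly identify securely.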